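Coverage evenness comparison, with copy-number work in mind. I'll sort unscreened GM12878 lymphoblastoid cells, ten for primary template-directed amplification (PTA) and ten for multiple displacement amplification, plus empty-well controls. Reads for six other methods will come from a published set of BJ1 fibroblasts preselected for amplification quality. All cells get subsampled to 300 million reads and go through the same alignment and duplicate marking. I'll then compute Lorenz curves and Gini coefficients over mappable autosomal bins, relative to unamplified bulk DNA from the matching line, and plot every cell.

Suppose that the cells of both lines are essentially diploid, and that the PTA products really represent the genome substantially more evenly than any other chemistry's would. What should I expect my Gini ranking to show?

The published cells come from another line and laboratory, and they were preselected for good amplification while mine are unscreened. Could that reorder the methods? Preselection flatters the six published methods, so it would narrow PTA's lead, but discarding poor reactions doesn't remove the unevenness inherent in a chemistry. Cell type would matter if real copy-number changes inflated one line's Gini, yet both are essentially diploid, and I'm comparing autosomes against matching bulk DNA. Equal read counts and a shared pipeline remove the main analytical differences. Residual library preparation effects, or an occasional S-phase cell, should be small beside a substantial difference in chemistry. My own multiple displacement amplification cells also give a comparison with the same line and handling.

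I expect PTA to rank first, with the lowest median Gini and Lorenz curves closest to the diagonal and to bulk. An unscreened PTA cell or two may overlap the best cells from other methods, but the group should stand clearly ahead, reflecting its more even amplification.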